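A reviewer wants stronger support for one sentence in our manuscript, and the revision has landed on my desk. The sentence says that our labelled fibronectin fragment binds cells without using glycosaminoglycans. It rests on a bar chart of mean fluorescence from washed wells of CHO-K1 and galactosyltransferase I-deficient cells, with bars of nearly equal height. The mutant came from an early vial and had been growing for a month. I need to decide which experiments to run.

My first impulse is to add replicates, but they would only repeat any defect in the stock. Our sentence assumes that the mutant cells lacked heparan sulfate (HS) on the day, and nobody measured that. An early vial can contain HS-positive cells, and a month is long enough for them to take over.

The arithmetic worries me. With a fraction f behaving like CHO-K1, the gap between our bars is (1 − f) times the real gap. A true gap of 100 units would read as 10 at f = 0.9.

So the decisive experiment is single-cell HS staining beside a repeat of the binding assay. After trypsin, both lines get about an hour in medium, followed by 10E4 and a live/dead stain, with a secondary-only sample for reference. I'll examine the cytometer histograms and count positive mutant cells to estimate f. Finding some wouldn't tell me whether they came from reversion, contamination or a nonclonal stock.

Whatever their source, I would subclone at 0.5–1 cell per well, inspect the wells for single colonies, and screen twenty or so. I'd save a negative clone and a positive sister clone, freeze them straight away, and repeat the stain with every experiment.

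Next comes fragment binding on ice, read by flow. My estimate of glycosaminoglycan-dependent binding will be the positive clone's median minus the negative clone's, after removing each one's unstained median.

I'll also mix in heparin as I add the fragment, starting across 0.03–3 µg per 100,000 cells. If it inhibits and unsulfated hyaluronan doesn't, that favours recognition of sulfated chains. Failure to compete won't rescue our sentence, since weak binders can escape that test.

If uniformly negative cells bind as well as positive ones, with background ruled out, I'll write "HS-independent under these conditions", because the stain covers no other glycans. If they bind less, we must change our conclusion. The present chart cannot settle it.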